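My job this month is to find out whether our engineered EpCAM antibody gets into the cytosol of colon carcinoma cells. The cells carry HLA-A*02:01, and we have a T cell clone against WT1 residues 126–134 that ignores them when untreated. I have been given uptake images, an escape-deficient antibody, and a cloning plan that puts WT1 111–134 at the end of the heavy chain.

First I must extend the insert to about residue 147–150. As planned, it stops at the epitope's anchor residue, so it could settle into surface HLA and activate T cells without ever entering a cell. Adding 13–16 native residues makes presentation wait for a proteasomal cut. A token residue or two would stop the surface loading but would probably lose the real signal as well. The 15 upstream residues can stay.

These lengths are known from only one epitope and platform, so I will compare tails of 7, 13, and 16 at 0.2–1 µM. I want the strongest response after 18 hours at 37 °C with none after 3 hours at 4 °C.

That insert should be silent on the escape-deficient antibody and on EpCAM-negative cells with the same HLA, and much weaker without TAP. Finally, I will measure interferon-gamma under proteasome, ERAP1, and ER-to-Golgi inhibitors, since toxicity would confuse a killing assay. Activation should nearly vanish while pulsed minimal peptide still works. A partial drop would suggest more than one route.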